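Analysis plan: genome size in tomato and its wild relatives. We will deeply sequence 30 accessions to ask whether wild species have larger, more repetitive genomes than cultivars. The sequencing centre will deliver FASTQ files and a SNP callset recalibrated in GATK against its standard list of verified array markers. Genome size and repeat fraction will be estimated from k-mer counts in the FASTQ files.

Recalibration is usually trained on verified markers as they come, and the weakness is that some of them can fail hard filters in the cohort's own calls. In wild and domesticated tomato, that practice can leave a bigger and noisier SNP set. Were we estimating population clusters or linkage disequilibrium, we would ask the centre to hard-filter the markers, train on the survivors with a 95% prior, and apply that model to the raw calls.

Both of our quantities come from k-mers counted directly in the reads. Those counts involve no variant calls, so no choice of training markers can change them.

We will build a k-mer frequency histogram for each accession and exclude the low-count error peak. Genome size will be the total number of remaining k-mer occurrences divided by the depth of the homozygous single-copy peak. Repeat fraction will come from the share at higher multiplicities. We will accept the centre's standard pipeline and begin counting when the reads arrive.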